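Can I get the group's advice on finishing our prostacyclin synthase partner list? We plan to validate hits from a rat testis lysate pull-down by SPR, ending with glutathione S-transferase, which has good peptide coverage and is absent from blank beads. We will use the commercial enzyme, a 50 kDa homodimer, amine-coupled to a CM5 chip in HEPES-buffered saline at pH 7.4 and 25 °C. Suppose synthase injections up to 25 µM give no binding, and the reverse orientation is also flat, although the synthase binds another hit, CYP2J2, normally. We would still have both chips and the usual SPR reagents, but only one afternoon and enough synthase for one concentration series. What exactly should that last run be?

The synthase binds CYP2J2 normally, so dead synthase or an unsuitable buffer seems unlikely. A flat response at 25 µM leaves little to gain from higher concentrations, and both proteins are large enough to detect easily. Amine coupling can hide a binding site, but failure in both orientations makes that less persuasive.

Good peptide coverage and clean blank beads suggest that the transferase really was retained by the bait. It could have arrived through a bridging protein, or be a different isoform from the commercial enzyme, but I cannot resolve either this afternoon. Missing glutathione is conceivable, although it would largely have washed out during the pull-down too.

What both orientations share is that the transferase was presented as an assembled dimer. A lysate may contain some free subunits, which the bait could accumulate during incubation. If the synthase recognizes a surface buried between subunits, both SPR experiments would be flat despite a real pull-down hit.

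That possibility is accessible on the existing transferase chip. Dimers tethered through only one subunit should shed the other under dissociating conditions, and flow would remove it before reassociation. This costs no synthase. Acid could also unfold the remaining subunit, so any new binding would need cautious interpretation.

I would spend the last run on that chip after trying to convert it to monomers. Apply short pulses of 10 mM glycine at pH 2 to the transferase and reference cells until the baseline stops falling, re-equilibrate in HEPES-buffered saline, then inject five ascending synthase concentrations from about 0.3 to 25 µM without regeneration. My two checks would be that the baseline loss is substantial, up to half the immobilized signal, and that the reference-subtracted response tends toward saturation. Binding would suggest recognition of the dissociated subunit, while another flat trace leaves the hit unconfirmed. I am fairly sure this is the most informative remaining run, though I put binding at no better than even odds.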